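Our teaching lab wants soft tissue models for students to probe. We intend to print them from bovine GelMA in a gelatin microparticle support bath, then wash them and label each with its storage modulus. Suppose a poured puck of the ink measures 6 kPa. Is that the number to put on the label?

No, measure a washed print. GelMA printed in such baths can be over ten times softer than its castings and swell about twice as much. This is established for 10% porcine GelMA, so check how large the gap is with your bovine material. For now, divide by 15–20 and plan on roughly 300–400 Pa. Then test prints from about three batches on a rheometer, alongside castings matched for batch, thickness, light exposure and rinsing. Label the models with the value that the prints give.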